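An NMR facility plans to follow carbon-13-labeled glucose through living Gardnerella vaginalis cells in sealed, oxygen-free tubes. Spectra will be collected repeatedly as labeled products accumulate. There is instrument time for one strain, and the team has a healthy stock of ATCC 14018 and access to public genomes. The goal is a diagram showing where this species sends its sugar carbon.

A product's calibrated signal reflects how much label reaches it. Its share is therefore:

Share = labeled carbon in that product / labeled carbon consumed.

Label arrives only if every enzyme along the route works. One broken gene can thus erase a branch from the diagram, however sensitive the spectrometer is.

Pyruvate formate-lyase splits pyruvate into formate and acetyl-CoA. In ATCC 14018, the type strain, its gene contains a premature stop, the likely though unproven reason that no formate is detected. UPII 315-A and other Gardnerella do secrete formate, which another vaginal anaerobe consumes. The planned diagram would present one strain's defect as a species trait.

It follows that strain selection must precede tracing. List the enzymes for each product, including the lyase's activating enzyme. Compare their genes across the species, and inspect each candidate for stops, frameshifts and truncations. Then confirm secretion in triplicate anaerobic cultures at about 48 hours against sterile medium. Give the instrument time to a verified producer, using type status only to break ties. Generalizing its exact shares requires more isolates.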